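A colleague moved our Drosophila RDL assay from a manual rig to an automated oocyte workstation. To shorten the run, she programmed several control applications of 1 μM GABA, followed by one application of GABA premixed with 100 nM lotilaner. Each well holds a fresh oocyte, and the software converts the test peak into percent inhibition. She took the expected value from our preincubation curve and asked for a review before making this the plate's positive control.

This control could fail on a perfectly good plate. When lotilaner and low GABA reach unexposed RDL together, expect a first peak near 130% of control, which the software will call negative inhibition. Only later pulses fall, to about 70%. The preincubation curve predicts roughly 30% remaining, and allowing for slow binding still cannot produce an increase.

To follow onset, she should reprogram the run:

1. Confirm that the GABA concentration is around EC10 or below.
2. Give five 30-second control pulses at one-minute intervals, then two to five with drug.
3. Export peak and end-of-pulse currents as 100 × test / corresponding last control current. Keep every pulse separate, since averaging cancels opposite effects.
4. Include fipronil, which should inhibit immediately, and the chirally pure inactive enantiomer, which should stay within about 10% of control.

If she can afford only one application, fipronil is the suitable positive control. Evidence for lotilaner's overshoot is narrow, so she should establish its size on this workstation before setting limits.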